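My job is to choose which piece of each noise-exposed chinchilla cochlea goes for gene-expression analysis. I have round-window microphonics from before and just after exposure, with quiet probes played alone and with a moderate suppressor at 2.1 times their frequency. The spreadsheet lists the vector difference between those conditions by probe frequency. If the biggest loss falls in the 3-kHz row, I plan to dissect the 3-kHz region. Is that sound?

I would be collecting tissue about an octave too far toward the apex. Subtraction shows only what the suppressor changed, and this residual reflects function near the suppressor's place. The 3-kHz row therefore describes 3 × 2.1 = 6.3 kHz. The recordings themselves are sensible, since a suppressor beside the probe would have left less signal, but my reading of the axis needs fixing. I'll relabel every row by suppressor frequency and check that its baseline stands more than 6 dB above noise. If that loss survives the check, I'll dissect around the 6.3-kHz place.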